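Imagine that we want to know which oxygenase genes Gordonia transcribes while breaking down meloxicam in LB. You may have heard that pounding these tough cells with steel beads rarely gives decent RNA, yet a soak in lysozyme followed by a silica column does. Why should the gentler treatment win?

It does win, but the reason is unsettled. Lysozyme cuts peptidoglycan, and perhaps the long, heavy dose is essential. Or perhaps ordinary wall weakening lets the kit's chemistry finish the job. What we know is the outcome: rRNA bands appear almost every time, while steel beads mostly fail with the very same kit. So, for our meloxicam cultures, take 10 mg of wet cells, add 100 µL of 40 mg/mL lysozyme, allow an hour at 37 °C, and purify with RNA Solo. We will check three cultures on a gel and proceed if yields suffice and 23S:16S exceeds 1.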